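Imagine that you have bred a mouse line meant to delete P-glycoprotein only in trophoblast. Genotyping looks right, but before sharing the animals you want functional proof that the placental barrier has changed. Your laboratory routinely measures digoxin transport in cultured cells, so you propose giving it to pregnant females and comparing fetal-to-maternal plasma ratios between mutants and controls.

You could end up discarding a perfectly good line. Picture the mouse placenta as two adjoining rooms, its syncytial layers, with the pump guarding the wall between them. Gap junctions run through that wall like pipes, roughly 1.4 nanometres wide. Digoxin crosses membranes slowly and measures about 1.3 nanometres end-on, so it probably takes the pipes. Even complete deletion barely moves its ratio, and your cultured cells could never have warned you.

Choose paclitaxel, which is lipophilic and about 1.6 nanometres across. Its molecular weight is similar, which shows you why weight is a poor guide. On day 17.5, complete loss of the pump should raise its ratio around sevenfold.

Start with 3 micrograms per hour under the skin for 48 hours, confirm a plateau, and be ready to quantify 0.2 nanograms per millilitre. Measure free fractions by equilibrium dialysis for each genotype, then multiply the plasma ratio by fetal over maternal free fraction. Match ages, because fetal albumin climbs quickly. The pipe explanation is provisional, so benchmark your probe in full knockouts.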